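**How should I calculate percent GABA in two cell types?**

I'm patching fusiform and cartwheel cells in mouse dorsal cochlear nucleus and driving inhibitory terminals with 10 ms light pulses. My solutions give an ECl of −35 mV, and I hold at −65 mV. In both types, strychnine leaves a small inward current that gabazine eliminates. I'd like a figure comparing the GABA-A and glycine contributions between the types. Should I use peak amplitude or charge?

**Best answer**

Both depend on driving force, which could matter much more than your choice between them. You appear to be 30 mV from reversal, but real IPSCs can reverse up to about 30 mV more negative than calculated, with GABA-A and glycine 10–15 mV apart in the same whole-cell recording.

Suppose GABA reversed at −60 mV and glycine at −45 mV. Your driving forces would be 5 and 20 mV, making the GABA/glycine ratio look four times too small. If that happened mainly in one cell type, it could erase a real difference.

Get a slope conductance for each component, cell by cell:

1. Fill pipettes with a caesium solution containing QX-314. Cover −105 to +15 mV every 10 mV in random order, delivering the light 600 ms into an 800 ms step. Do four runs, leaving 10 seconds between sweeps.
2. Run it again in strychnine, and again with both blockers to verify that the response is gone.
3. Get rid of leftover voltage-gated current by subtracting a cubic baseline fit. Mask about 100 ms around the IPSC when fitting.
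4. Measure mean current 4–20 ms after the light comes on.
5. Plot it against actual voltage: command − junction potential − (total current × uncompensated Rs).
6. Spline the curves. What survives strychnine is GABA, and what it removes at matching actual voltages is glycine.
7. Note where each crosses zero, take both slopes at −60 mV, and put g_GABA/(g_GABA + g_gly) in your figure.

Cross-check against currents at +10 to +40 mV, where the bias is usually a quarter or less. Put the pulse duration and window in the legend, since longer pulses favour GABA, and remember that remote inputs can still be undercounted.

People don't all see this split, so look at your own reversals. If they match, current ratios are fine.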